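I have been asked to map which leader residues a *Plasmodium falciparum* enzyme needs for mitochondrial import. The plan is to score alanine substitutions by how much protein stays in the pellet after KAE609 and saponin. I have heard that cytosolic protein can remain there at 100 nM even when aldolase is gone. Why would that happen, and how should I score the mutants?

The cause is unsettled. Proteins may differ in how easily they escape, or a few parasites may stay sealed while holding too little aldolase to see. The behavior itself is established for one cytosolic enzyme at least: release is partial at 100 nM and complete at 1 µM, where mitochondrial signal remains strong. At the lower dose, I could score an import-defective mutant as imported and miss an essential residue.

I will give every construct 0, 100 nM and 1 µM for 2 h, including intact-leader and leaderless controls. I need synchronized trophozoites around 30–34 h in normal-sodium medium, because rings and low-sodium-adapted parasites are not sensitized. After 0.05% saponin from a tested lot and two PBS washes, I will probe for my enzyme, aldolase and EXP2. Drug should remove aldolase and spare EXP2. Persistent aldolase sends me back to staging and saponin before any dose increase.

I will build the map from the 1 µM pellets, flag substitutions that abolish retention, and image the retained variants against a mitochondrial marker.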